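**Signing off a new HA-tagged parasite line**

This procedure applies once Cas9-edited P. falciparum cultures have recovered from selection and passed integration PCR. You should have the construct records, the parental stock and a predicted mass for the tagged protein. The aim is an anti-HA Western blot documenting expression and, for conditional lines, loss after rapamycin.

1. Check whether the plasmid's Cas9 carries HA. In pDC2-type vectors it often does, and it can outlast selection, producing signals around 168 and 95 kDa. If it does not, ordinary controls suffice.
2. Above all, include a line expressing that Cas9 and no other HA protein, stage-matched to the parent and edited line. Against the parent alone, Cas9 bands look specific.
3. Require a 168 kDa band in this control, since without Cas9 it cannot reveal fragments.
4. For floxed genes, load DMSO and rapamycin samples with PCR-confirmed excision, because disappearance identifies the target.
5. Run a long gel and image everything, because targets of 90–100 kDa crowd the lower band.
6. Quantify only bands absent from both controls and, where applicable, lost on excision. Including Cas9 understates depletion.
7. Test doubtful lines with plasmid PCR and anti-Cas9, which can miss fragments. Persistence rates are unknown, and the lower band is only presumed to be a breakdown product.
8. If bands coincide, use a target antibody, another tag or a verified Cas9-free clone, because anti-HA cannot distinguish them.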